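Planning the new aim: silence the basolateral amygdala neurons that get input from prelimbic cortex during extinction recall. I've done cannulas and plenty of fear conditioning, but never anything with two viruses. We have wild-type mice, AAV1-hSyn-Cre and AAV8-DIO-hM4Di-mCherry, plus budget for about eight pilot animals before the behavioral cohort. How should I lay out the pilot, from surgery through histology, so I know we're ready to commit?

I'd use the pilot first to test whether this design reaches the right cells. Prelimbic cortex (PL) and BLA are reciprocally connected, and AAV1-Cre travels retrogradely as well as transsynaptically. You therefore risk also silencing BLA neurons that project to PL, which themselves influence fear expression, and mCherry alone can't distinguish them. The retrograde share can be small or substantial depending on the pathway and setup, so check it in yours.

If the aim can be phrased as silencing PL input to BLA, I'd change to AAVretro-Cre in BLA and your DIO-hM4Di in PL. Alternatively, express constitutive hM4Di in PL and infuse CNO through BLA cannulas, which spares collaterals and suits your experience. If the recipient cells are essential, your current viruses support only a claim about PL-connected neurons until you have evidence of transport direction.

For either two-virus design, give five mice both viruses bilaterally and three DIO-hM4Di without Cre to measure leak. Starting coordinates in mm from bregma are AP +1.9, ML ±0.3, DV −2.2 for PL and AP −1.4, ML ±3.3, DV −4.9 for BLA. In one surgery, inject 150 to 200 nL of Cre virus (at least 1 × 10^13 vg/mL for AAV1) and 250 nL of hM4Di at about 3 × 10^12 vg/mL. Use separate pipettes, since traces of Cre cause recombination, run at 50 nL/min, and wait 10 minutes before withdrawing.

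If you keep the original design, add CTB-647 at the PL site in two mice. Its overlap with mCherry gives a minimum estimate of how many targeted cells project back, though these may also receive PL input. Label PL axons with a constitutive GFP virus in two leak controls, then compare distributions within the hM4Di injection's spread. If mCherry cells follow the terminals rather than the CTB cells, that supports mainly transsynaptic labeling. If the terminal and CTB patterns coincide, as they may in BLA, direction remains unresolved.

After four weeks, condition and extinguish the mice. Give CNO at 3 mg/kg or vehicle 30 minutes before recall, and perfuse 90 minutes after it. Cut 40 µm sections through both regions and stain for mCherry and Fos. Fos will only be suggestive at this size, so get slice recordings if you can.

Commit when at least four of five mice have confined bilateral expression, controls are nearly blank for mCherry, and the labeled population matches your claim. Include DIO-mCherry mice given CNO in the behavioral cohort.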